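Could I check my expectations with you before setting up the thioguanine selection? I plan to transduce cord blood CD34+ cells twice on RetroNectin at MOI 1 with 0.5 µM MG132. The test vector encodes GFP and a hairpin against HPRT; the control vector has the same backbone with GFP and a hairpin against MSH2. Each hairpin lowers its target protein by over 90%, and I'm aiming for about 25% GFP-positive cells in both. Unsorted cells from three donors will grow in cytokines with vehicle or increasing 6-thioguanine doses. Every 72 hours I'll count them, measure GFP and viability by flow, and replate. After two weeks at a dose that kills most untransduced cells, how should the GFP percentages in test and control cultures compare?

I start from why thioguanine selection works in the cultured cell lines where it became standard. Cells must divide, activate the drug through HPRT, and use mismatch repair to turn thioguanine in their DNA into a lethal signal. Cytokine-stimulated CD34+ cells meet all three conditions, but your control cells lose the third. MSH2 recognises the thioguanine mispairs, so cells lacking it incorporate the drug yet tolerate it. Residual MSH2 could preserve some killing, but with over 90% knockdown I would expect substantial protection.

Could MG132 or transduction itself cause general resistance? That would need a lasting effect confined to GFP-positive cells. MG132 exposure is transient and shared by their untransduced neighbours, so I doubt it matters.

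I therefore expect GFP to rise well above 25% in both cultures, relative to vehicle, rather than only in the test. HPRT knockdown may win at higher doses, because it prevents drug activation, while MSH2-depleted cells remain exposed to thioguanine's metabolic toxicity. Similar enrichment would not mean the HPRT hairpin had failed. I would use a non-targeting hairpin as the negative control, which should stay near 25% among the dwindling survivors, and keep MSH2 as a second resistance arm.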